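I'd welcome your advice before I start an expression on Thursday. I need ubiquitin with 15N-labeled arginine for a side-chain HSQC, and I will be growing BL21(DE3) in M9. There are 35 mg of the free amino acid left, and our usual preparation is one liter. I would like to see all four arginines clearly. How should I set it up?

Most people would keep the liter and put in what they have, expecting signal in proportion to dose. But 35 mg/L falls in the range, up to roughly 40 mg/L, where ubiquitin picks up little label. Most of its arginine is labeled at 80–120 mg/L. Try cutting the volume instead, accepting a smaller yield. Outcomes vary from lab to lab, so spend 2 mg on a 20 mL test and check its peptides by mass spectrometry. If incorporation is good, put the remaining 33 mg into 330 mL.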